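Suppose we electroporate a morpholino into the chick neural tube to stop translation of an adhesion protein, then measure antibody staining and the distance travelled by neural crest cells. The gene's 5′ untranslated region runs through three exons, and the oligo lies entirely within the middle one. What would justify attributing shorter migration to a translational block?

The targeted exon is internal, although it encodes no protein. Each new transcript therefore displays the complete binding site before that exon has been joined to its neighbours.

Binding within internal exons can cause skipping in zebrafish and human muscle cells, so chick needs checking. Staining reports only the final protein and cannot distinguish altered RNA from untranslated RNA.

Length can distinguish them. After confirming the genomic map, place RT-PCR primers in exons 1 and 3. If the normal product has length N, skipping an exon of length E gives N − E. Retaining an intron of length I gives N + I, and long introns need an intronic primer.

DNA and unfinished transcripts also contain introns. Hence we need DNase, a reaction omitting reverse transcriptase, and enrichment over control-electroporated tissue at the experimental dose, followed by sequencing. Because abnormal RNA can decay, we also measure N against a reference, though its decline alone is inconclusive.

A non-overlapping morpholino and paralogue splicing checks address specificity. If either abnormal product is enriched, we classify the oligo as a splice blocker that might inhibit translation as well.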